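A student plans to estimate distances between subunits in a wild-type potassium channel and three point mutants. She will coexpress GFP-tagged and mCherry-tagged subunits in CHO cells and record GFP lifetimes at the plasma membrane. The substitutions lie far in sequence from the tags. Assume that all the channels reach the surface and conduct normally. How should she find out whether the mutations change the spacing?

**1. Most people would first compare every lifetime with that of wild-type GFP subunits expressed alone. What could go wrong?**

A mutant construct can have a different lifetime without any acceptor, possibly owing to the substitution itself. The gap can rival the FRET effect, even with normal trafficking and function. Too short a reference understates transfer and lengthens the apparent distance, while too long a reference shortens it.

**2. What should she measure instead?**

In every session, she should express each GFP construct both alone and with acceptor, measuring about ten donor-only cells with matching membrane regions and settings. Using amplitude-weighted lifetimes, she calculates E = 1 − τDA/τD, where τDA is the lifetime with acceptor and τD is that same construct's lifetime alone. Sharing a reference requires baselines that agree to well within the effect sought.

**3. How does she obtain distances?**

For one donor and one acceptor, r = R₀(1/E − 1)^(1/6), although a tetramer requires allowing for mixed subunit compositions. Wherever a baseline differs, she should record the emission spectrum and reassess the Förster radius R₀. She should then calculate each channel's spacing from its own τD.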